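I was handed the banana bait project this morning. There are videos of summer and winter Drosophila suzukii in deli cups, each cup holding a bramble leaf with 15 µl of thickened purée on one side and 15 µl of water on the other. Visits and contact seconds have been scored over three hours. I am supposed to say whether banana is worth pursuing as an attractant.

What would these videos look like if banana did nothing? The purée would still be a damp, visible mound, and flies can favour even plain agar heavily over water. I could therefore see a convincing win either way. Trimming the videos to before the water dries is tempting, but the gap may exist while both drops are wet.

I need new cups with purée facing agar, plus cups with agar facing water to see what the blank does alone. I cannot assume that effect's size in our colony, as the evidence is narrow.

I will try 1.5% agar with no additives and check in empty cups that 15 µl stays raised for three hours. Then I will randomise sides, add a drinking wick and run the morphs separately, logging drying and scoring residue too.

Each cup gives one pair of counts. I will analyse each pairing on its own, handle contact time separately, and report purée-to-agar ratios with intervals. If only agar against water shows a difference, banana's added attraction remains unproven, although it might still encourage feeding.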